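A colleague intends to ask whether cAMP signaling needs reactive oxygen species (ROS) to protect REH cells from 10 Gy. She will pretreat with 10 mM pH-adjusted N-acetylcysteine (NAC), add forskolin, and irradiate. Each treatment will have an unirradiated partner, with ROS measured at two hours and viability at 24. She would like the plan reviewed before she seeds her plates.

NAC is the usual first choice, and it is a sound one here. It causes trouble in these leukemia cells when paired with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, because those mixtures kill without radiation and mimic a loss of protection. Her agonist is forskolin, with which NAC causes no extra killing in REH cells, so she has no reason to change scavenger. Her design already allows her to see whether ROS fall and to compare protection with and without NAC. She should seed the plates and run it as written.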